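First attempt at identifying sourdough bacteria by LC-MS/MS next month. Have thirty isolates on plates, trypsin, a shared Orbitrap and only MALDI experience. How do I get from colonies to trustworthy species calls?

Digest each isolate and identify it from species-specific peptides.

1. Restreak to purity, then wash a loopful in PBS.
2. Use your familiar MALDI ethanol, formic acid and acetonitrile extraction, bead beating stubborn isolates.
3. Dry, redissolve in 50 mM ammonium bicarbonate and confirm pH 8. Reduce, alkylate and digest 10 µg overnight with 1:50 trypsin.
4. Desalt on C18 and run 500 ng with a 60 minute DDA gradient, including blanks and a known strain.
5. Search UniProt lactic and acetic acid bacterial proteomes, plus yeast, wheat and contaminants, at 1% FDR, then check the peptides in Unipept.
6. Require many specific peptides agreeing on one species. Resolve close relatives by pheS or genome sequencing, since 16S often can't.

If MALDI is available, screen all thirty there first and reserve the Orbitrap for uncertain calls.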